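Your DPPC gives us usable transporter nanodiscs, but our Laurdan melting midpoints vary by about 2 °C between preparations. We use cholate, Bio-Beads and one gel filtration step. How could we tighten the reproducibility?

My best bet is variable residual cholate, which lowers and broadens the DPPC transition. Standardise removal with about 0.8 g of washed, damp Bio-Beads per mL for four hours, followed by a fresh portion for another two. Keep assembly near 41 °C if the transporter tolerates it, or 37 °C otherwise, and fix cholate at twice the lipid concentration.

The next suspect is lipid loading, since lipids touching scaffold or transporter melt differently. Check the stock by phosphate assay, hold the mixing ratios constant and pool the same narrow gel filtration window. Loaded and empty discs may melt several degrees apart, so a varying share of empties could also move your midpoint. One column rarely removes them, so add an affinity step if the transporter has its own tag.

To distinguish these, give your lowest and highest melting preparations extra beads or overnight dialysis. If the midpoints converge, detergent was responsible. Otherwise, compare their phosphate content and transporter to scaffold ratios.

Also run one preparation three times to establish the measurement scatter. Use about one Laurdan per 200 to 500 lipids, heat at 0.5 °C per minute, read the temperature inside the cuvette and fit the whole generalised polarisation curve with sloping baselines. If variation persists, report each midpoint relative to empty discs assembled alongside it.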